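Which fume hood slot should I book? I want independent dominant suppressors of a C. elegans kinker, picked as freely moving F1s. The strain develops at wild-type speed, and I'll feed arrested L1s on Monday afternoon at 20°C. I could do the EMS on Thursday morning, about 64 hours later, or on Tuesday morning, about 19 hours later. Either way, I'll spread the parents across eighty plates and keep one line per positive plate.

Best answer: The standard objection to Tuesday is that a tiny germline gives jackpots of identical siblings, but keeping one line per plate already stops you from counting a mutation twice.

The more consequential difference is how many divisions remain before the treated cells become the individuals you screen. Turning a lesion into a mutation takes a variable number of replications. If those occur in the parent, the offspring inherits the change in every cell. If they occur in the offspring, it may show the trait without being able to hand it down.

On Thursday your worms will be adults. Their F1s can look just as convincing, but most of those candidates give no suppressed progeny, probably because they are mosaic. You'd discover the loss only after all the picking was done.

Book Tuesday, when they'll be L2s. Young larvae are the right parents to treat for an F1 dominant screen, and nearly all of their fertile candidates transmit. The evidence favouring L2 over L1 or L3 is slight, so a few hours' delay is no disaster. Jackpots are also smaller than arithmetic suggests: immediate fixation in an L1 would give about thirty mutant siblings, yet clusters after early treatment usually hold five or fewer. With so few to find, inspect the plates repeatedly across the whole brood. Single several movers from each positive plate to allow for sterility, and choose your one line after seeing suppressed F2s.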